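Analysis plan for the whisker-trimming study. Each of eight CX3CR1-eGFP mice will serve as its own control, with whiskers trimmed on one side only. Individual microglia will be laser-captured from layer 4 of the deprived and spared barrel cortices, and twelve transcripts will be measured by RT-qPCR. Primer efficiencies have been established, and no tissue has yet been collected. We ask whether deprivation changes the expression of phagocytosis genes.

Tissue preparation largely determines whether the Ct values will be usable. Fixation would deplete already scarce template, and direct freezing usually leaves too little fluorescence for confident selection. Brains will therefore be preserved unfixed with sucrose, which retains visibility through dehydration and permits a RIN above 8.

Perfusion will consist of PBS and then 20% sucrose in PBS, 20 ml each. Overnight refrigeration in 30% sucrose in PBS will precede freezing in isopentane (−40 °C). Sections (8 µm) will pass from −80 °C through ethanol (70%, 95%, 100%, 100%; one minute each), xylene (twice, five minutes each) and vacuum drying (at least one hour). Capture will end within three hours of drying.

Because validation is limited, a pilot must first show identifiable cells on dried slides, intact RNA in uncaptured tissue, and reliable amplification from about 400 cells.

For each hemisphere, ΔCt will be target Ct minus mean reference-gene Ct. Deprived-minus-spared differences will be tested across mice, with correction for twelve comparisons. Hits will require in situ confirmation, since captures include surrounding processes.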